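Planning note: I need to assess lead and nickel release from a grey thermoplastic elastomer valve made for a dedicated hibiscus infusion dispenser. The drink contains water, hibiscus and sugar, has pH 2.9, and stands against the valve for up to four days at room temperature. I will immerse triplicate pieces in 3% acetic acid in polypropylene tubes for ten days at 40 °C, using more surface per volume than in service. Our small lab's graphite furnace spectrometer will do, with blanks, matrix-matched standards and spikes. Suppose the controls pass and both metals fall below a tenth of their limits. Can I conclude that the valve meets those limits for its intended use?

The conclusion holds if service could not plausibly release over ten times as much metal as the test. Acidity is the first comparison. Three percent acetic acid has a pH near 2.5, about two and a half times the drink's hydrogen ion concentration, and at 0.5 mol/L it is unlikely to be exhausted by exposed filler. Ten days is 2.5 times the longest contact, and the extra 15 to 20 °C might speed release two- to fourfold. Even with diffusion's square-root dependence, that gives roughly two to three times the service release, before counting the larger surface per volume.

Hibiscus contains organic acids and polyphenols that bind metals more strongly than acetate does. To overturn the result, however, they would have to increase release at least twenty- to thirtyfold. In an elastomer, the metals sit mainly in pigment, filler or residues enclosed by polymer, which these bulky, polar ligands penetrate less readily than acetic acid. Particles exposed at the surface already face ten days in warm acid, and lead and nickel acetates are highly soluble. Complexation is therefore unlikely to close such a gap. The drink also contains no fat or alcohol to swell the polymer and open up its interior.

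Repeated filling should generally deplete accessible metal, making the first exposure of fresh pieces the demanding case, and any cut edges add to its severity. Losses to polypropylene are slight at this pH, while contamination and furnace matrix effects are covered by the blanks, matched standards and spikes. Residual analytical errors of tens of percent cannot consume a tenfold margin.

With those results, the risk of exceeding either limit in the stated use is very small. The test can go ahead as planned and would support concluding that the valve meets the lead and nickel limits.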